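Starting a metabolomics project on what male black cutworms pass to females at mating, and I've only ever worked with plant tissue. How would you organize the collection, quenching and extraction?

I would build the study around spermatophores frozen immediately after mating and extracted in cold solvent for LC-MS. Also collect virgin male accessory glands and ejaculatory ducts, virgin female bursae, and the emptied mated bursae. Compounds present in males and spermatophores but scarce in virgin females are your best candidates for transfer.

Use virgins about three to five days old on a standard diet, and pair them under red light during the dark phase. A reversed light cycle makes this daytime work. Check every 10 to 15 minutes and drop each female into liquid nitrogen as soon as the pair separates. Freeze controls at the same hour and store everything at -80°C. Aim for six to eight replicates per group, starting with three to five animals each, and run a pilot to see whether individuals give enough signal.

Dissect each moth barely thawed on a chilled dish, within a couple of minutes, then refreeze the tissue in a preweighed tube. The main differences from plant work are contamination by hemolymph and fat body, and rapid browning from phenoloxidase. Remove scales first, avoid the gut, dip briefly in cold ammonium acetate solution and blot. Avoid PBS, which suppresses ionization. If frozen male tracts prove too fragile, dissect them fresh from chilled moths.

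Bead-beat in 80% methanol at -20°C or colder, using about 40 µL per mg with labeled internal standards. Check that the tough spermatophore wall has broken. Hold for an hour at -20°C, spin at 15,000 g for 10 minutes at 4°C, and run the supernatant by HILIC in both polarities. Include dissection blanks and pooled quality controls, randomize the order, and keep the pellet for protein normalization.

If lipids matter, use a methanol, MTBE and water partition instead. Juvenile hormone needs its own targeted assay, with hexane or isooctane extraction in glass. To prove male origin, feed male larvae carbon-13 glucose and mate the adults to unlabeled females.

If female background is a problem, try gently separating a few pairs five minutes into mating. Spodoptera exigua males go on to finish the spermatophore outside the female, though cutworms may not. If yours do, freeze it as soon as it is complete, since male enzymes still act, and compare it with natural ones before relying on it.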